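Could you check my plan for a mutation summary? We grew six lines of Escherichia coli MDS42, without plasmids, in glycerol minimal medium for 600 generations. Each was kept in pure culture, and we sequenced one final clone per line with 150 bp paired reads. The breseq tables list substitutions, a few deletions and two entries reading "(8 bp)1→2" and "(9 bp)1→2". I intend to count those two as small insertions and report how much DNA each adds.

Recasting those entries as transpositions would add kilobases that your clones do not carry. That reading belongs to genomes with active insertion sequences, where breseq may report a whole element only as the short target it duplicated. MDS42 has had its insertion sequences deleted, and your pure, plasmid-free cultures offer no source of new ones.

Go ahead as you planned. After the usual look at read support, count both as small tandem duplications, adding 8 and 9 bp. Within a coding region, the first shifts the frame and the second preserves it.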